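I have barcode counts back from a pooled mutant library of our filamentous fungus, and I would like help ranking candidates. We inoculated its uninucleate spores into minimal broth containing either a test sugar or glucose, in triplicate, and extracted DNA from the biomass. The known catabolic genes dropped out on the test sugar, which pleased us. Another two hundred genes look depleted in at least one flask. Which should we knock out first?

A mycelium grows and fuses without breaking into cells that remix, so its barcode counts may largely record which germlings got ahead by chance. Strong pathway defects can show through that noise, which means your positive controls do not validate the other candidates.

Plot gene scores from each flask against the others. Correlations near 0.1 would be unsurprising. If yours are that low, postpone the knockouts and repeat the screen from spore to spore, where about 0.6 is a reasonable hope.

Save some fresh conidia as a reference, and spread the rest on minimal agar with 1% test sugar or 1% glucose. Provided both support sporulation, collect the next generation of conidia, mix each replicate well and sequence it. Average the barcodes' log2 ratios of relative abundance by gene. Keep genes scoring below −1.5, with score over standard error below −3, relative to both the reference and glucose. The glucose plates filter out general sporulation defects.

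Support for the switch comes from a single library, so recheck your correlations. Then knock out genes backed by several insertions or both formats.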